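Dear colleague,

Molecules often owe part of their grip to what surrounds them, so simplified tests undersell them. Antibodies that make white cells swallow malaria parasites look far less potent against beads bearing the parasite's coat protein. Possibly the crowded natural coat gathers antibody better, though handling differs too.

Similarly, yeast tests of protein binding can go blank when a protein's membrane anchor is trimmed away. The anchor may supply contacts or line the partners up, so the tidier construct loses a real interaction. Now to your plan.

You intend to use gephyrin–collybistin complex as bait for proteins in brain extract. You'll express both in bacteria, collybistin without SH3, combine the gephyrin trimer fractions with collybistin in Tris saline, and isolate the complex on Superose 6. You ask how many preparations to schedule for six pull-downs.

Your schedule assumes that a pared-down mixture holds together, and such mixtures lose their supporting contacts. The lone trimer is your bead or anchorless protein, probably because its E domains seldom pair. However many preparations you make, you will collect separate proteins and no bait.

Even with SH3 gone, an assembly that survives size exclusion requires higher gephyrin oligomers or brain lipids. Both give the best yield, but micelles could attract extra proteins in your pull-downs. So pool the gephyrin near 1.2 MDa, and pilot it with collybistin at 17 µM each, for 30 minutes on ice, with and without equimolar brain lipid in dodecyl maltoside. Measure the protein recovered in the void, apparently above 5 MDa, and schedule from that yield.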